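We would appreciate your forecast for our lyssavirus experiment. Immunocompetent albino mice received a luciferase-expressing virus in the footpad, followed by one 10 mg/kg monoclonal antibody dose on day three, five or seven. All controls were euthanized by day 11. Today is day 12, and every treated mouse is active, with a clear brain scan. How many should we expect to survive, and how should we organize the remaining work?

Commit to following every mouse for months, preferably four or more. Today's good health should barely raise your forecast, because delayed disease predicts it too. Many could still die despite intact immunity. Virus can surge 14–21 days after dosing, and deaths can occur around ten weeks after infection.

1. Scan the footpad, spine and brain throughout, especially on days 17–28. New brain signal can give days of warning.
2. Establish from the images which doses preceded nervous system invasion, and tally long-term survival by dosing day. Expect day three to do best, since support for a later-dose advantage is weak.
3. Measure antibody decay. The fraction remaining equals 0.5^(days since dosing/half-life), so a 13-day half-life leaves about a third after three weeks. Rebound is possible at that level.
4. Add treated mice lacking adaptive immunity. Matching rebound times would suggest failed host control in your intact mice.
5. Compare an equally neutralizing, Fc-disabled antibody, since effector functions can strongly affect survival.
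6. Examine apparent cures by quantitative RT-PCR.

Other laboratories get mixed outcomes, so check both relapse and dosing order against your own completed curves.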